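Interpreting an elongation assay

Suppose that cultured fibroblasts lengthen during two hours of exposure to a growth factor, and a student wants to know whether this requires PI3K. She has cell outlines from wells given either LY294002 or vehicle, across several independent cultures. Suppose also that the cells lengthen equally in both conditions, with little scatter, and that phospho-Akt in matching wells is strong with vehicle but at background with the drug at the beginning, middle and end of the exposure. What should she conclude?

The customary approach is to apply one inhibitor and attribute the outcome to the kinase on its label. Its weakness is that a drug may block a response through another protein, or spare a response because it failed to keep its target suppressed. Inhibitors of one kinase can thus disagree. Parathyroid hormone-induced elongation of mature IDG-SW3 cells, for example, is prevented by LY294002 but not by wortmannin, although both are PI3K inhibitors. Declaring a kinase necessary accordingly takes two chemically unrelated compounds, each suppressing it throughout the assay and each blocking the response.

Neither weakness affects the student's case. Her fibroblasts lengthen normally, so there is no block for an off-target to explain. Her phospho-Akt measurements span the full two hours, so the surviving response cannot be put down to a weak dose or a fading drug. A single inhibitor is normally sufficient in these circumstances, and the ordinary analysis applies.

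First, she calculates the length-to-width ratio of each cell and averages the ratios by condition within each independent culture. Second, she subtracts the starting average from the two-hour average to obtain the elongation under vehicle and under drug. Third, she takes the difference between these two responses in each culture and reports its mean with a confidence interval, using cultures as the replicates. With equal responses and little scatter, that interval will lie closely around zero. Fourth, she presents phospho-Akt, normalized to total Akt, for all three times beside the shape data. This pairing carries the argument, because it shows the cells changing shape during the same period in which the pathway is shut down.

She should conclude that PI3K activity is not required for this elongation under her conditions, and move on to her next candidate pathway without adding another PI3K inhibitor.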